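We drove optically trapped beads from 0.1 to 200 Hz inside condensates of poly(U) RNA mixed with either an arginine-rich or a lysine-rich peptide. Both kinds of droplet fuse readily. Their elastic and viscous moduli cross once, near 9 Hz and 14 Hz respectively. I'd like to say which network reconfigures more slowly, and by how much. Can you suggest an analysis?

Compare fitted slow times, because those crossings could reverse the order. When the fast conformational mode's viscosity tops about a quarter of the network mode's, the inverse crossover approaches the fast time, sometimes undershooting more than tenfold.

Convert to ω = 2πf. For each condensate, fit both curves simultaneously to G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²], using two nonnegative viscosities and times τ₀ < τ₁. Report the ratio of the two condensates' τ₁ values, bootstrap over droplets, and claim a difference only if its interval excludes one.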